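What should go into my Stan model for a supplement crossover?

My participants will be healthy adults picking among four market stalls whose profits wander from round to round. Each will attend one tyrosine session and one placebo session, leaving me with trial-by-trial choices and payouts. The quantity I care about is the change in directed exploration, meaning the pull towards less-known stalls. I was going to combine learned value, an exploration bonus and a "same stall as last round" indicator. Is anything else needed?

Add a version with a longer memory for choices. Your indicator misses repetition that reaches back several rounds. With healthy adults and four drifting options, it yields a tyrosine effect on exploration close to zero, while a decaying choice trace fits clearly better and yields a borderline decrease. Choice consistency rises similarly in both.

One program can handle both versions.

1. Track each stall's expected profit μ with a Kalman filter, which updates a running estimate along with its uncertainty.

2. Let U count how many different stalls have been tried since this one was last picked, from 0 to 3. With this learner and task, the count fits at least as well as the filter's own uncertainty.

3. Initialise a trace H at zero for every stall in each session. After each round, apply H ← H + α(chosen − H) to all stalls, with chosen equal to 1 for the pick and 0 for the rest.

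4. Pass β(μ + φU + ρH) to a softmax, so that probabilities are proportional to its exponential. β represents consistency, φ exploration and ρ repetition.

5. Fit hierarchically, with tyrosine shifts on β, φ, ρ and α, keeping α between 0 and 1. Then fix α at 1 in both conditions to get your indicator model, leaving everything else alone.

Now compare leave-one-out predictive fit, α and the shift in φ. A tie in fit with α near 1 in both conditions means you can keep the indicator. A win for the trace with an unchanged shift means you should use the trace and say that they agree.

If the shift changes, you need simulations, because these models recover parameters within one condition but their recovery of treatment shifts is unsettled. Generate data with known shifts in φ, ρ and α, separately and together, and fit both versions. Go with the trace if it tells those shifts apart and fits your real data better. If it fails either test, present both estimates as a model-dependent effect.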